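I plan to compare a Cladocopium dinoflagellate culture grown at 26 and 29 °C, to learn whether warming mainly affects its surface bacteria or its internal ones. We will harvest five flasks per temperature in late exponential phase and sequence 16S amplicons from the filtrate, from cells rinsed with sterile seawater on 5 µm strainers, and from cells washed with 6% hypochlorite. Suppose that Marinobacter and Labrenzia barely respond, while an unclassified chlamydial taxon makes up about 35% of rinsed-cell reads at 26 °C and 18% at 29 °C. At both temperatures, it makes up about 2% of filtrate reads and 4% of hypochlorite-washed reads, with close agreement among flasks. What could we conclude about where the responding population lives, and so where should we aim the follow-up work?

What does the pattern suggest at first? The taxon is scarce in filtrate, stays with rinsed cells and largely disappears after bleaching, which would ordinarily indicate a surface population.

Does that fit the organism? It fits poorly, because known chlamydiae replicate only inside eukaryotic cells. Their infectious particles can attach to surfaces, but must have been produced within a host.

What must be true for bleach to report location? It must destroy external DNA while sparing everything internal. Nothing here shows that Cladocopium excludes 6% hypochlorite. It could penetrate cells that still look intact, or preferentially destroy infected ones, so an internal population could give this same result.

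Could another protist be the host? That is possible if it is retained on the strainer, although nothing stated suggests one. Could free bacteria have carried over? I doubt it, given 2% in filtrate against 35% on rinsed cells. Does agreement among flasks help? It argues against chance, but a washing artifact would also be reproducible.

Doesn't the steady 4% show that the interior ignores warming? I can't infer that, because it may be a share of damaged residual DNA and reagent background. Even the fall from 35% to 18% is relative, although stable Marinobacter and Labrenzia shares argue against simple dilution by other bacteria.

Where would I aim, then? I would aim inside the cells. The responder is cell-associated and most probably intracellular, and these fractions would not justify concluding that warming mainly affects surface bacteria. I would localize it by confocal FISH with a chlamydia-specific probe and a wall stain on unbleached cells at both temperatures, and measure its copies per host cell by qPCR.

I expect inclusions within Cladocopium, with a lower load at 29 °C. I am fairly confident of the location and less sure of the absolute decline.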